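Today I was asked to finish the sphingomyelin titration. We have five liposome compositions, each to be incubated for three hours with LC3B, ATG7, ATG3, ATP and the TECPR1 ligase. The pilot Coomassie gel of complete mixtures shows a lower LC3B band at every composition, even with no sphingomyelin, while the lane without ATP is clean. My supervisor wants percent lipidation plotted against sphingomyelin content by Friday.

I should separate the liposomes from the soluble protein before quantifying anything. ATG7 uses ATP to AMPylate LC3B, and this soluble form can share the LC3B-II position. The apparent activity without sphingomyelin might therefore involve no lipid attachment. Our clean lane cannot decide this, as neither species forms without ATP.

I'll rerun the series with precleared proteins, adding controls without ATG3 and without liposomes. Before any sample buffer goes in, I'll centrifuge for half an hour at roughly 180,000 × g. I'll promptly draw off all the liquid, match the final volumes of the two fractions and load them equally.

The plotted value will be the lower pellet band divided by all LC3B bands in the pair of lanes, times 100. Any lower band in the supernatant enters only the denominator. Without ATG3, that soluble band should persist while the pellet falls to background.

Since I'm changing composition, I also need a fluorescent lipid tracer to check recovery. Poor sedimentation would mimic poor lipidation, and would mean spinning longer or switching to flotation.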